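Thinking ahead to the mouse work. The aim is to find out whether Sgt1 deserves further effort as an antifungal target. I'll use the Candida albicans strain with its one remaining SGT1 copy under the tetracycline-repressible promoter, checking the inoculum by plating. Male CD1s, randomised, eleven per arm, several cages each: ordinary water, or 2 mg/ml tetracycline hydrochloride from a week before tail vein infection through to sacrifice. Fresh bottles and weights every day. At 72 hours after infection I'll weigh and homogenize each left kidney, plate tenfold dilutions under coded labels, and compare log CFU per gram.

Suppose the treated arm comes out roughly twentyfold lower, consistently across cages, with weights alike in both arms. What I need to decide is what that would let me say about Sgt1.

Kidney CFU counts the fungal units that survive in the mouse and then grow on agar. The arms differ in tetracycline exposure as well as SGT1 expression, so the first question is what would happen if Sgt1 were irrelevant. Tetracycline can affect Candida directly, but generally at tens to hundreds of micrograms per millilitre or more, whereas dosing in water gives blood levels of very roughly one. It also alters gut flora and can discourage drinking. However, intravenous infection bypasses the gut, similar weights argue against serious dehydration, and losing gut bacteria would tend to weaken systemic defences. Without a role for Sgt1, the likely result is similar burdens, and a twentyfold fall would be surprising.

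The plate could also undercount living fungus. Carried-over tetracycline is diluted far into the homogenate and agar, so repression should lift. Morphology matters more, because depleting this Hsp90 co-chaperone can promote filamentation, and a multicellular filament may give only one colony. But Candida in control kidneys is already largely filamentous, leaving little room for a further twentyfold loss from shape alone.

The result would therefore be good evidence that normal SGT1 expression is needed to reach full kidney burden at 72 hours, and it would justify further effort on Sgt1. Because repression begins at infection, it would not show that inhibiting Sgt1 clears established disease, improves survival or can be achieved while sparing the human protein. The natural follow-up is to start repression after infection is established, with kidney histology and a strain with unregulated SGT1, with and without tetracycline, to confirm the attribution formally.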